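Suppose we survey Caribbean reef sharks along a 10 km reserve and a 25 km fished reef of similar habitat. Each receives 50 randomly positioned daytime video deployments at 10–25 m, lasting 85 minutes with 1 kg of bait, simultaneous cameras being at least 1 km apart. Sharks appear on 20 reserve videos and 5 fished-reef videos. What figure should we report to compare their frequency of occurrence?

Report that sharks occurred four times as frequently in the reserve: on 40% of videos (20 of 50), against 10% (5 of 50) on the fished reef. The approximate 95% confidence interval for that ratio is 1.6 to 9.8, and the absolute difference is 30 percentage points.

The reserve receives five deployments per kilometre and the fished reef only two, so one might wonder whether denser sampling flatters the reserve. It would if we were counting the total number of different sharks found, as a share of each population. Here, however, we are estimating the chance that one standard deployment records a shark. Each randomly placed camera has the same bait, duration and depth range, and its chance of a sighting does not depend on how much reef lies unsampled elsewhere. The 1 km spacing also limits overlap between bait plumes and sharing of sharks between simultaneous cameras.

No adjustment for reef length is needed, and the frequency ratio for these two reefs stands at 4.0.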